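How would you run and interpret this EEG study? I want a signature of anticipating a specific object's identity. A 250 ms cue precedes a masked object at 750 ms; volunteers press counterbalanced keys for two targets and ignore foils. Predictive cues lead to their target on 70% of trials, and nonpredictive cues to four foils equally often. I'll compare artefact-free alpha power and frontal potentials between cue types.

EEG after a cue sums everything that cue sets in motion. Alpha power falls with attention, the overlapping mu rhythm falls with movement preparation, and frontocentral negativity builds with readiness to respond.

So could readiness alone separate your cues? I think so. One signals a 70% chance of a target and a particular keypress, while the other signals something to ignore, and 750 ms is ample time to prepare. You'd probably see lower alpha and a larger negativity even if nobody anticipated the object's identity. Counterbalancing keys balances which finger is prepared, but preparation still accompanies only predictive cues.

I'd change the task so that both cue types lead to the same objects and require a response equally often, with only identity predictability differing. Reveal a randomised key mapping after the object, then compare the pre-object interval. For identity itself, I'd use several cues per object and test whether decoding of the expected object generalises across cues. As it stands, your contrast would show target expectation mixed with response preparation.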